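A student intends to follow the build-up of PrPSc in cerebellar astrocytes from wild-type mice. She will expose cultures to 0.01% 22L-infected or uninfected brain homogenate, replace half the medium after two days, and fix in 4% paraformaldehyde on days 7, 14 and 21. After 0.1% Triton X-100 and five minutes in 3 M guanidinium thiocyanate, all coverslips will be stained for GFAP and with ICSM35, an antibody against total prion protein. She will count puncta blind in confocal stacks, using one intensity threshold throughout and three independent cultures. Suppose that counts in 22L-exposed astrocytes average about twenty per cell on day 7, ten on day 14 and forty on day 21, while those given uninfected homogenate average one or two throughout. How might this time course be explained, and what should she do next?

ICSM35 recognises normal PrP as well as PrPSc. Guanidinium exposes epitopes buried in aggregates, but it does not remove the normal protein, so clusters of that could in principle be counted as puncta. The cultures given uninfected homogenate show how large this contribution is. They express normal PrP, undergo the same fixation and denaturation, and are scored at the same threshold, yet they yield only one or two puncta per cell, with no trend. To explain the result, normal PrP would have to cluster roughly five to forty times more in the 22L cultures alone, and fall and rise again over three weeks. That is far less plausible than PrPSc, and subtracting the background leaves the shape of the curve unchanged.

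The likeliest explanation is uptake and clearance of inoculum, followed by new propagation. Astrocytes readily internalise aggregates, and a half change of medium leaves plenty available, so many of the twenty puncta on day 7 probably came from the homogenate. Degradation, together with dilution by any cell division, outpaces production and lowers the count to ten by day 14. Conversion of the cells' own PrP then overtakes these losses, giving forty on day 21. A fourfold rebound to twice the first count, with no fresh inoculum, supports established infection, although counts alone do not measure the amount of PrPSc or show when conversion began.

She should next run the same time course in astrocytes from PrP-knockout mice, which can take up inoculum but cannot propagate it. Their counts should decline without rebounding, and the gap between the two curves will estimate the newly formed material. A western blot of proteinase K-digested lysates at the same times should show resistant PrP increasing between days 14 and 21 only in the wild-type cultures, confirming net production.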